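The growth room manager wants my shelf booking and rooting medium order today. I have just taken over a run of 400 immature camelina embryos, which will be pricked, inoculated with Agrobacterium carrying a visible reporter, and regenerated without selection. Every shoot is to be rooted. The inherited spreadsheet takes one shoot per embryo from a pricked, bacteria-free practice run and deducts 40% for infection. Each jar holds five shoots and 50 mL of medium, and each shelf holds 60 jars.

Jars, medium, and shelves all follow from shoot yield, so I should check that cell first. It predicts 240 shoots, needing 48 jars, 2.4 liters, and one shelf. However, the deduction may point the wrong way. Once camelina embryos have been pricked, inoculation can lift their shoot production to twice the bacteria-free level or more.

Lacking counts for the full treatment, I will budget about three shoots per embryo. That makes 400 × 3 = 1,200 shoots, which need 240 jars, 12 liters, and four shelves. The inherited booking could have left most of them with nowhere to go.

This allowance rests on slim evidence, so I will reserve the space and order dry ingredients but delay pouring. I will mark at least three dishes of 20 pricked, inoculated embryos, grown with Timentin and no selection, and follow them through transfers. During elongation, I will multiply their mean shoots per starting embryo by 400 and revise the booking. That total covers shoots to house, and the number carrying the reporter needs a separate estimate.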